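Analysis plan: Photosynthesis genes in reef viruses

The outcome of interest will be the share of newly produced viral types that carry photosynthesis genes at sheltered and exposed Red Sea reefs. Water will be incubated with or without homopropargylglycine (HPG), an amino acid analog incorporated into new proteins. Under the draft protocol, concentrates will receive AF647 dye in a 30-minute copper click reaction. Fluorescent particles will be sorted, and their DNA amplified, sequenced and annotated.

Reaction time will be settled before any gene is counted. In Pacific coastal seawater, 30 minutes can leave new viruses within sorter noise, and six hours yields brighter, sequenceable particles with less background. In Mediterranean coastal water, 30 minutes is enough. If our reefs resemble the Pacific case, the draft protocol would describe only the most visible viruses.

We will divide both the HPG and the HPG-free concentrates between 30 minutes and six hours. Reagents, argon bubbling to remove oxygen, washes and sorter settings will be identical. Each tagged portion will be scored for positive counts and separation from the control reacted for the same time. If neither separates, we will examine cellular HPG uptake, reagent freshness and dye washout.

A collaborator may ask, "Can we count on the longer reaction helping on a reef?"

No, its benefit in Red Sea water is not established. We will adopt six hours at all reefs if it separates better and a small sort returns viral sequences. If 30 minutes works equally well or better, we will retain it.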